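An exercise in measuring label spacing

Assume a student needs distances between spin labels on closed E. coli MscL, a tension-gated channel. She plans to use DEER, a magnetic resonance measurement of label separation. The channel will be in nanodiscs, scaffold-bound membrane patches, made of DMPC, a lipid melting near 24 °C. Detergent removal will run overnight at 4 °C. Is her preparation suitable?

Question 1. When does lipid choice expand this channel in nanodiscs?

The long, saturated lipid DSPC makes E. coli MscL flatten and partly expand. DMPC and DOPC leave it closed, so they disappoint anyone seeking expansion.

Question 2. Will chilling her lipid below its melting point have DSPC's effect?

No. DMPC discs give closed channels even when detergent is removed at 4 °C.

Question 3. What should she do?

She wants the closed state, which her lipid supplies. She should assemble the DMPC discs and measure her distances as planned.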